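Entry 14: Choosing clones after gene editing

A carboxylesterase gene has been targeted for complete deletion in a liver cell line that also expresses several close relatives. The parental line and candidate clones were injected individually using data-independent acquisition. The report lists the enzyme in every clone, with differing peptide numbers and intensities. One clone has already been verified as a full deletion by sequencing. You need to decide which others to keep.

Likely cause: Some identifications may be background. Cells without the gene can register several unique peptides, so both a two-peptide rule and a demand for zero signal can discard good clones.

Action: Retain only peptides exclusive to the enzyme, and exclude imputed values. For each clone, calculate 100 × residues covered / residues covered in any run. Compare intensities of the same non-overlapping peptides along the protein, then plot their mean against coverage. Use the parent and verified deletion to identify the groups, and cut between them.

Interpretation: Keep clones with fragmentary coverage and trace intensity as probable knockouts. Strong, almost continuous signal means protein remains. Hold intermediate clones and those with strong partial signal, which may indicate truncation. If an abundant relative also falls, check loading. Without distinct groups, report abundance only.

Limits: Intensities should behave like spectral counts here, but error rates are unknown, so sequence the clones you keep. If you rescreen in mixed tandem mass tag batches, knockouts can appear almost fully covered. Compare their intensities with a verified deletion in the same batch instead.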